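Digestion with bee venom phospholipase is meant to remove just one fatty chain from phosphatidic acid. The phosphate can come off as well, probably through a stray phosphatase, so anyone equating substrate consumed with product made overestimates the yield.

PCR is meant to copy templates faithfully. Yet unspliced bZIP60, a plant sequence, yields some product of spliced size, probably because of its hairpins, suggesting splicing where none occurred. The mechanisms differ, but each procedure adds a species of its own making.

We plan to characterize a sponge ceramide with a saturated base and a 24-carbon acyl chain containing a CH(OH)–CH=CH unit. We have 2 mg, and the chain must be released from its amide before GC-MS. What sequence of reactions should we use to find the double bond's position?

Tagging the alkene and then cleaving the amide would expose a fragile neighbour twice. The hydroxyl may be lost like the phosphate, and the resulting isomers, like the false PCR peak, may be counted as natural.

Simple allylic fatty alcohols give mainly normal bis adducts after a day with dimethyl disulfide and iodine at room temperature, but acetonitrile/HCl hydrolysis destroys these, leaving mostly paired allylic thioethers. Acetylating first gives mainly those thioethers too, even after four days. Suspect this in the ceramide, and check by taking a pure allylic standard through both steps.

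Use any thioether pair to locate only the three-carbon unit. Before any hydrolysis, hydrogenate a reserved portion over Adams' catalyst. Release its chain, acetylate, methylate and find the oxygen by alpha cleavage, which leaves the unit's other two carbons for the double bond.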